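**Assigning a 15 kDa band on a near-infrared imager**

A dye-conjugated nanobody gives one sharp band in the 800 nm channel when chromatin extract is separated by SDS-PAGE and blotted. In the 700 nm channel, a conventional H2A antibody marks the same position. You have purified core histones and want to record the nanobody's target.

Coincident colors cannot establish H2A as the target. Overlapping H2A and H2B may reassociate as SDS leaves the membrane, so a nanobody requiring their dimer can give one sharp band.

Using your original electrophoresis and transfer settings, scan a blot carrying each histone separately, H2A with H2B, and H3 with H4. Hold each protein's load constant. Fluorescence confined to a pair indicates partner dependence. Verify by overlay, incubating singly blotted histones with soluble partner or buffer before washing and probing, and by ELISA comparing subunits with assembled complexes.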